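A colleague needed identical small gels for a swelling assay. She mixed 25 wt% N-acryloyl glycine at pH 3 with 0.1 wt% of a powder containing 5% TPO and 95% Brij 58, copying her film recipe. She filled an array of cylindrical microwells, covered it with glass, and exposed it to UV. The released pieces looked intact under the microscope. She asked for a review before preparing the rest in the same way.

The size spread of small gels is largely inherited from whatever shaped the liquid before it set. When that is a nozzle delivering water into flowing oil, interfacial tension governs breakup. A powder that is mostly Brij 58 can then promote jetting and scatter the sizes at only 0.1 wt%, which is a reason to start near 0.001 wt% and cure for longer.

Her gels were cast in wells. Their dimensions come from solid walls, and no stream has to break into drops, so the surfactant has no jetting to provoke. Each well is essentially a small covered film, and copying the film recipe was appropriate.

She should go ahead at 0.1 wt%. The ordinary precautions are to fill every well completely, exclude bubbles, seat the cover flat, and illuminate the array evenly. She should also verify conversion by FTIR and measure pieces from both the center and the edges, since uneven curing could affect swelling. If those checks are satisfactory, she can wash the gels and begin the assay.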